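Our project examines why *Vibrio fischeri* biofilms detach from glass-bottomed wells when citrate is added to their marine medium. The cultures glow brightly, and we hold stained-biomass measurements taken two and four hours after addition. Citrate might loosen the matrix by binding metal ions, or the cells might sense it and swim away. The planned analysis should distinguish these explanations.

A quick test with 0.1% sodium azide could wrongly attribute detachment to chelation, because preservative doses can leave biofilm cells responsive. *Salmonella* biofilms in dilute broth can require around 6% (w/v) for 2 hours. This narrowly supported figure is only a starting point for a marine organism.

1. We will follow established biofilms in 0.5–10% azide and azide-free medium, recording luminescence at 15-minute intervals. The lowest dose and briefest exposure giving lasting background readings will define pretreatment.
2. Pretreated wells will get citrate or vehicle, under continued azide or after washout, for 2 and 4 hours. Companion wells will confirm darkness.
3. Controls will cover biomass retention under azide, equimolar sodium chloride, and viable counts.
4. Given azide's lethality, weighing will take place in a fume hood, and washing will precede acidic staining steps.
5. We will report 100 × citrate absorbance / matched vehicle absorbance, using blank-corrected values.

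Detachment in dark wells will favor a chemical effect, whereas detachment only after washout will favor a cellular response. Its absence from both will settle nothing.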